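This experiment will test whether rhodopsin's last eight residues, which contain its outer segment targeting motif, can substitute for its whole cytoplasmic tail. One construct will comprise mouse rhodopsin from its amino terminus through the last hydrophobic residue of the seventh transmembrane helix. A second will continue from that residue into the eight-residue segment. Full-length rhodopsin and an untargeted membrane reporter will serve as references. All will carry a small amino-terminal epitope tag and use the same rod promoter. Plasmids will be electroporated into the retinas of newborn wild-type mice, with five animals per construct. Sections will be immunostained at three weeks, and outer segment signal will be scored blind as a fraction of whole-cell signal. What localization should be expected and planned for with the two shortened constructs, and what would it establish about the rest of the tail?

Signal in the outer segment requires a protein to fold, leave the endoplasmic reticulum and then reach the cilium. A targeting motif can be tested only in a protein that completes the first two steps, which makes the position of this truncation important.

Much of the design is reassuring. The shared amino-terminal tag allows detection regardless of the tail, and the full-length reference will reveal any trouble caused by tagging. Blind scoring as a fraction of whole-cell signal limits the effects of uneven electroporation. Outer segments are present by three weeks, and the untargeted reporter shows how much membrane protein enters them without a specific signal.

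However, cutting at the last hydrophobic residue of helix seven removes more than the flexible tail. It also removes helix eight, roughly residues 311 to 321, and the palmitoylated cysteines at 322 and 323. Which part of that stretch does export need? Residue 311 is a lysine, the first positive charge beyond the membrane, and such flanking charges help anchor transmembrane helices. Neither shortened protein has it, and the terminal eight residues offer no lysine or arginine instead. Helix seven may therefore sit badly for want of a single residue, whatever the larger structures contribute.

Retention of both constructs in the endoplasmic reticulum is the outcome to plan for, with staining around the nucleus and in the inner segment. It would be inconclusive about the rest of the tail, because a functional motif on a faulty junction would fail in the same way.

The design should gain two constructs that restore just the lysine, one with the motif and one without, while helix eight and its cysteines are restored separately. If delivery improves only when lysine and motif are combined, the junction was probably concealing the motif's activity. Anchoring would still be an inference, so a neutral residue should be tried at the same position. Any successful construct should also be retested with the references in rhodopsin knockout rods, where the endogenous protein cannot escort it.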